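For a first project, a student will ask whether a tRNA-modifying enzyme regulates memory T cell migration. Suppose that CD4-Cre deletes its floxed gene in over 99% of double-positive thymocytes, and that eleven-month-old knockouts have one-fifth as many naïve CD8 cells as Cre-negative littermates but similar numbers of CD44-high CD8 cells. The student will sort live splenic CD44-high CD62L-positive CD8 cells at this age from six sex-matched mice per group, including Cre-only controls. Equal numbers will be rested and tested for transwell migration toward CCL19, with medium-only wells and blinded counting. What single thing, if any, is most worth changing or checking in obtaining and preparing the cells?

I need the sorted cells to lack the enzyme, but the deletion figure describes thymocytes, and these cells will have been through up to eleven months of peripheral selection. The fivefold loss of naïve CD8 cells suggests that deletion impairs their production or survival. Why, then, is the CD44-high compartment normal in size? Deficient cells might tolerate the memory state and proliferate to fill the space, or rare cells that escaped Cre might have filled it.

Could so few escapees matter? If I start with one in two hundred, they need a two-hundredfold relative advantage to make up half the population. That is about eight extra doublings, fewer than one a month. It seems quite attainable in a mouse short of T cells, especially if the enzyme supports the translation needed for proliferation. Such homeostatic expansion also produces exactly the CD44-high CD62L-positive phenotype being sorted. Normal migration could then simply mean that the student compared enzyme-positive cells in every group.

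I can think of handling problems too, but they look smaller. Sorting stress and CCR7 desensitization should ease over a few hours of rest, and a short transwell assay leaves little time for division to distort the counts. Equal live inputs and medium-only wells cover cell number and baseline motility, while the Cre-only mice cover Cre toxicity. None of these would reveal escapees, and six mice would not average away selection that happens in each of them. Younger animals would shorten the selection without establishing the genotype.

The risk I would act on is that the knockout memory cells are substantially undeleted. I would have the student reserve an aliquot of each mouse's sorted CD44-high CD62L-positive cells and quantify the intact floxed exon by genomic qPCR or digital PCR, against a reference locus and Cre-negative cells, before interpreting migration.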